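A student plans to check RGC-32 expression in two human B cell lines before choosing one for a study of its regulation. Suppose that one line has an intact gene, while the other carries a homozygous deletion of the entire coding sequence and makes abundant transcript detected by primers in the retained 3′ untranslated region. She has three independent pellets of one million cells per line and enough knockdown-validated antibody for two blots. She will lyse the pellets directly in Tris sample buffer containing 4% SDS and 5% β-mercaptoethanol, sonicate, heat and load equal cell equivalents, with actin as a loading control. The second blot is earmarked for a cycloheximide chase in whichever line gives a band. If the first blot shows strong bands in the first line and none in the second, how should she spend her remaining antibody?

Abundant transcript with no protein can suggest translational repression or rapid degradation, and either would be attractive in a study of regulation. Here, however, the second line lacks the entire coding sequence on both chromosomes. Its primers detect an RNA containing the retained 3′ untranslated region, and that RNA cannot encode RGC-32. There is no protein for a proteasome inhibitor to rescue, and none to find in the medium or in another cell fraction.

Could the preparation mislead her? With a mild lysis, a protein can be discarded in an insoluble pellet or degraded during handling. Even with strong SDS, she cannot assume that all of a particular protein reaches the gel, so a weak expresser could look negative. That would deserve an extraction test if the second line were capable of making RGC-32. Its deletion rules this out, and those lanes would stay blank however thoroughly she solubilized the cells.

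The positive result is also well supported. The antibody has been validated by knockdown, and its signal now appears only in the line that has the gene, across three independent pellets. Repeating that comparison would use her last blot to confirm what the genotypes already predict.

A chase would tell her something new about regulation, namely how fast the protein she detects disappears once synthesis stops. The strong starting bands show that her current preparation recovers enough to watch for that fall. She should keep the same sample buffer and go ahead with the cycloheximide chase in the first line.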